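**Measuring colonization in fungal dual cultures**

In agar dual cultures, a Trichoderma strain with thicker aerial growth can colonize a pathogen's colony more heavily than another while appearing to cover the same area. Anyone scoring only surface coverage may then wrongly call the strains equal. The evidence is thin, and image analysis might catch small coverage differences that the eye misses.

More abundant aerial growth can put more Trichoderma into the pathogen's territory, although spores may also contribute to the extra DNA detected there. Trichoderma can also enter a Fusarium oxysporum colony along the agar, while appearing to stay on top of Alternaria alternata. Whether buried growth explains differences between strains isn't established.

To measure colonization, photograph the plates five days after adding Trichoderma, then harvest the whole pathogen colony, including the overlying Trichoderma. Extract the DNA and count Trichoderma copies by absolute qPCR with specific primers. This can reveal strain differences that visible coverage misses, but it destroys the culture and needs a validated assay. DNA also comes from spores and dead cells, so it shouldn't be assumed to equal living hyphae. If extra DNA coincides with sporulation, repeat with an earlier harvest before attributing it to hyphae.

To locate the growth, a workable method is to label the two fungi with different fluorescent proteins, such as mCherry and EGFP, and examine vertical sections of the contact zone at days 3 and 5. This is qualitative and requires transformed strains.

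The mismatch is known for T. guizhouense NJAU4742 overexpressing fluG, on potato dextrose agar at 28°C in the dark, against A. alternata and some Fusarium species. Another host or antagonist might well change the invasion route and how often coverage misleads. The principle holds in any system, however: a view from above measures neither thickness nor buried growth.

With other fungi, keep measuring coverage and set up a few spare plates for sections and DNA. Before relying on coverage alone for an important comparison, run image analysis and whole-colony qPCR on three or four plates each of two strains with similar coverage. If the measures agree, use coverage routinely for those strains on that host at that time point. Otherwise, report both.

Photographs are the right measure for surface spread or inhibition zones, and in volatile or cell-free filtrate assays there is no hidden colonization to miss. A clear, replicated coverage difference is enough to show that strains differ in overgrowth, even where qPCR shows no clear difference. Use coverage for routine screening, and add whole-colony qPCR and sections when strains differ in aerial growth or before you claim that they colonize equally.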